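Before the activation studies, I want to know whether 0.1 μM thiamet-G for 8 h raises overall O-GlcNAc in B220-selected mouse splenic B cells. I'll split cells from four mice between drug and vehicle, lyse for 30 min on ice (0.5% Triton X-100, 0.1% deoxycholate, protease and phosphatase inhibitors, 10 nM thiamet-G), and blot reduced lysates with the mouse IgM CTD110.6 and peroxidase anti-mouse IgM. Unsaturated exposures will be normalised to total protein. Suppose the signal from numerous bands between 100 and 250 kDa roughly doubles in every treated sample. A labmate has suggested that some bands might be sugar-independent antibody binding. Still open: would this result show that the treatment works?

Thiamet-G inhibits O-GlcNAcase, so the sugar accumulates on many proteins while the transferase keeps adding it. CTD110.6 should report this as a broad rise across numerous bands. The 10 nM inhibitor in the lysis buffer is common to both arms, and cold lysis limits further turnover.

Could sugar-independent binding imitate that rise? The clearest candidate is the B cells' own IgM, which the secondary will detect directly. In reduced lysates, however, its heavy chain runs at roughly 75–80 kDa, below the region being measured. Any other background should be similar in drug and vehicle samples from the same mouse, so it would shrink the apparent fold change. To create a false doubling, an 8 h exposure to a selective inhibitor would have to double many unrelated cross-reacting proteins relative to total protein, in all four mice. That is implausible.

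So yes, this result would show that 0.1 μM thiamet-G for 8 h raises overall O-GlcNAc in these cells. Quantify the 100–250 kDa region and use these conditions for the activation studies.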